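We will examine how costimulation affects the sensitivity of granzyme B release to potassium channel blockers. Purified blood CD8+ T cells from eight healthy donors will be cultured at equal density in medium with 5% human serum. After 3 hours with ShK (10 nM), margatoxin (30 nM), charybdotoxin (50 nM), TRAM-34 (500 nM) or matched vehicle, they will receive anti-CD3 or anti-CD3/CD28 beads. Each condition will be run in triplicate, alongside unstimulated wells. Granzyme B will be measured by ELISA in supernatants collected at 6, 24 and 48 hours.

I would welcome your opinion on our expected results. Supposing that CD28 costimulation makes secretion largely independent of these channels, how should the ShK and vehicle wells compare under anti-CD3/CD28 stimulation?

I first ask what separates the ShK and vehicle wells besides channel block. Donor, density, serum and beads are matched, but live cell numbers could diverge. If ShK killed cells, granzyme B might fall without any effect on secretion. That would require substantial death, however, and 10 nM of this selective peptide is unlikely to cause it. A viable count at 48 hours would confirm this. Slower proliferation matters little either, because most cells will barely have begun dividing by then.

Could the wells match simply because ShK had stopped working? The dose is far above its picomolar potency at Kv1.3, so most would have to be lost, and suppression in the parallel anti-CD3 wells would demonstrate activity in this medium.

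Under your hypothesis, I therefore expect ShK and vehicle wells to contain similar amounts of granzyme B with anti-CD3/CD28, giving a within-donor ratio near one or slightly below. Both should rise well above unstimulated wells by 24 and 48 hours, while the 6-hour signal may be small. With samples diluted into the ELISA's working range, the evidence for a costimulation effect would be clearly greater proportional inhibition by ShK under anti-CD3 alone.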